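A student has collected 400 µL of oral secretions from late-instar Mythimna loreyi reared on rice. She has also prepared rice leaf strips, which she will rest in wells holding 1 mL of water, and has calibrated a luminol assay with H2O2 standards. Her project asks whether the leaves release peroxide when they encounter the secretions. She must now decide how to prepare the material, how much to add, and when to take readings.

Dialyzing the secretions at a 3.5 kDa cut-off is her essential step.

**1. Why would heating or diluting them not suffice?**

Crude secretions suppress luminol light even at 1:500 and can mask the burst completely. The inhibitor seems to be small and is unlikely to be removed by heat, while dilution also weakens the stimulus. She should spin out debris, dialyze overnight against several changes of cold water, and keep the tubing's contents.

**2. If her 400 µL swells to 600 µL, how should she run the assay?**

A 1:100 dose requires (1,000 / 100) × (600 / 400) = 15 µL per well. She should measure before dosing and after about one, three and five hours, alongside water controls, then convert to H2O2 and subtract each starting value.

**3. What must she check, and what can she conclude?**

Without tissue, 2 µM H2O2 should add about as much light in her diluted preparation as in water. Otherwise, she should dialyze further. Her conclusions cover only the high-molecular-weight fraction, because small elicitors can be lost.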